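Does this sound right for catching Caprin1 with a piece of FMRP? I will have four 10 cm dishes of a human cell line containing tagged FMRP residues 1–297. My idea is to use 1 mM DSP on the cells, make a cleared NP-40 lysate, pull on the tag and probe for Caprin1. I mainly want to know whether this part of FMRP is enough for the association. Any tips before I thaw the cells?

Cut the DSP a hundredfold, to about 10 µM. That matters more than any adjustment to your beads or washes.

In a cultured human cell line, the customary 0.5–1 mM puts most of this fragment in the pellet when the lysate is cleared. You would throw away the bulk of your bait before adding antibody, and an empty Caprin1 lane would say little about binding. At 10 µM the fragment remains largely soluble, and pull-downs recover known partners.

Here is the procedure.

1. Dissolve DSP freshly in dry DMSO. A 10 mM stock diluted 1:1,000 into PBS just before use gives 10 µM.
2. Rinse the cells with PBS to remove medium, whose amines consume the reagent.
3. Cover them with the diluted DSP and leave them at room temperature for 30 minutes.
4. Stop the reaction with 20 mM Tris, pH 7.5, for 15 minutes.
5. Extract in ice-cold buffer containing 25 mM Tris-HCl, pH 7.4, 150 mM NaCl, 1 mM EDTA, 1% NP-40, 5% glycerol and protease inhibitors.
6. Centrifuge, reserve some supernatant as input, and divide the rest between anti-tag beads and control IgG beads.
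7. Incubate in the cold, wash, and elute in reducing sample buffer, which cleaves DSP. Probe the input and eluates for the tag and Caprin1.

How much crosslinking still takes place at 10 µM is unsettled, so this dose might bring down no more partners than leaving DSP out. Describe a specific Caprin1 band as co-precipitation with the fragment, without crediting the crosslinker for it.

Go ahead and thaw the cells, and treat all four dishes at 10 µM.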